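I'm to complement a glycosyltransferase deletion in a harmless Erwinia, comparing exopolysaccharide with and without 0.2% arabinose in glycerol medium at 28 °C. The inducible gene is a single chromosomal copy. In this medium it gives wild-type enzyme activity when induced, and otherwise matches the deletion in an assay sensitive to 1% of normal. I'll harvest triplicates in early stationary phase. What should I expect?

Using an uninduced culture as zero makes me pause, because repressed genes are seldom silent. From multicopy pBAD18, leakage alone can restore polysaccharide, and full induction can suppress it, making the right gene look wrong.

But that takes appreciable enzyme without inducer, or an excess with it. My strain has neither. Its off state matches physical absence of the gene in a sensitive test, and its on state matches the wild type.

If the missing enzyme explains the defect, I expect mutant yields without arabinose and roughly normal yields with it. I'll induce at 0.2% and keep the uninduced culture as my negative control.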